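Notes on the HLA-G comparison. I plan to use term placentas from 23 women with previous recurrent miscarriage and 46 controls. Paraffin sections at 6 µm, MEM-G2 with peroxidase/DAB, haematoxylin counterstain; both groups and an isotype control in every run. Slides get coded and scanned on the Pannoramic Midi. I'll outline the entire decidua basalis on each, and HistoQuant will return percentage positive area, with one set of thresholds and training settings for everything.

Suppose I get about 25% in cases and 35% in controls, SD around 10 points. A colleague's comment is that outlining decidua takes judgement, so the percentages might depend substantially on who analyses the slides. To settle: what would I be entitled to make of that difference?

Start with the size of the effect. The gap is 10 percentage points, about one SD. With 23 cases and 46 controls, its standard error is roughly 2.6 points, giving a 95% confidence interval of about 5 to 15 points and p below 0.001.

Would a different analyst change that? Someone who draws more generous boundaries might get different absolute percentages. To create a group difference, though, the outlining would have to be systematically different for cases and controls. The slides are coded, I am outlining all of them, and taking the entire decidua basalis leaves no choice of favourable fields. Thresholds and training settings are shared, as are staining runs. Any consistent habit of mine therefore applies to both groups, and my slide-to-slide inconsistency is already included in the SD of 10. Random outlining error would make a real difference harder to detect. My colleague's point bears on comparing my exact percentages with someone else's, but it is not a plausible explanation for this gap.

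I would be entitled to conclude that the HLA-G-positive fraction of the decidua basalis is lower in term placentas from women with previous recurrent miscarriage, by about 10 percentage points (95% CI roughly 5 to 15), or nearly 30% relative to controls. I would report this as a clear association between miscarriage history and reduced HLA-G-stained area.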